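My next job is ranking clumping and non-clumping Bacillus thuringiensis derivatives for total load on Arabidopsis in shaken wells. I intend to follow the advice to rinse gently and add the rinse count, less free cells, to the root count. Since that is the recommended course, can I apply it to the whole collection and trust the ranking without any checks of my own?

No, I need a pilot. The loss itself is real: in derivatives of one strain selected for moving between roots, most of a thick biofilm can come off, even with gentle handling. But combining counts is only the first remedy to try. It won't recover clumps left in the well, and an intact clump still makes just one colony.

Here is what I'll do.

1. I'll grow a clumping and a non-clumping strain side by side, with replicates, and image each root before touching it.
2. I'll lift each seedling and rinse it gently in a fixed volume of fresh medium, using the same motion and time. Any clumps shed during lifting will go into that rinse.
3. I'll image the root again to see how much biofilm has gone.
4. I'll disperse root and rinse samples separately and inspect them under the microscope. If clumps or chains survive, I'll improve dispersal before plating.
5. I'll plate both samples and the culture liquid. I'll also estimate how much liquid travels with the seedling, including any pipetted across with clumps.
6. I'll calculate corrected rinse CFU as total rinse CFU minus culture CFU per milliliter times that volume.
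7. I'll calculate the share lost as corrected rinse CFU divided by root plus corrected rinse CFU. Then I'll rank the strains with and without the shed cells.

The images give me a cross-check. If a bulky biofilm vanishes but hardly anything appears in the corrected rinse, I need to revisit collection and dispersal. A fresh-seedling assay couldn't validate the sum, because spread is a different trait.

If dispersal is complete and losses are small or similar, I'll use ordinary rinsed counts and save the plates. If the clumper loses a much larger share and restoring it changes the order, I'll take the combined count forward to the collection, keeping the root counts as my measure of firm attachment.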